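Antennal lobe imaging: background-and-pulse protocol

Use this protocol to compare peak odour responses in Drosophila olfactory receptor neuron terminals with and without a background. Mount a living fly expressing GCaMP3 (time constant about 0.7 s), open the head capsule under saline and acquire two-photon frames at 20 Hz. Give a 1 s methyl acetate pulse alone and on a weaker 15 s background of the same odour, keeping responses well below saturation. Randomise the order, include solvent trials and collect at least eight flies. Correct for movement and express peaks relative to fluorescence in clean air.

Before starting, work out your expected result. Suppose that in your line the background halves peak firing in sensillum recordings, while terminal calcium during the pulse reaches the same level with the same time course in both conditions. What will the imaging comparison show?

Let's start with what GCaMP3 sees, which is terminal calcium. Firing halves, but we have stipulated that calcium during the pulse is the same. We also divide both peaks by clean-air fluorescence, so the denominator matches. Using the background plateau as the baseline would have created an apparent reduction.

Could the slow indicator be hiding adaptation? With a 0.7 s time constant, we capture roughly 76% of a step in one second. That attenuation applies to both conditions, so halved calcium would still give a clearly smaller signal. Here there is no calcium reduction to hide.

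What doesn't quite cancel is the starting point. On the background, the indicator begins partly lit, and about 24% of that head start remains after one second. If the background holds calcium at, say, a fifth to a third of the pulse elevation, we get a peak roughly 6 to 10% higher. That is a modest bias, far from a twofold change.

So we expect approximately equal fluorescence peaks, perhaps slightly higher on the background, despite halved firing. The increment above the immediately preceding level will be smaller on the background, but the peak relative to clean air is preserved, reflecting real terminal calcium behaviour.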